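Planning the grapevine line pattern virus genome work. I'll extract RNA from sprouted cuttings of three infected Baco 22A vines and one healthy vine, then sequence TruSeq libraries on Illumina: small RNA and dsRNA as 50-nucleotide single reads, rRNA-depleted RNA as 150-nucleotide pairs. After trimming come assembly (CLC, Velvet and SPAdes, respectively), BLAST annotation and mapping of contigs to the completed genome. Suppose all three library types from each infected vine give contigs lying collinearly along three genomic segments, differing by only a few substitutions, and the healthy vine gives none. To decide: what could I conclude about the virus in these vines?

The first question is whether assembly could manufacture this pattern. Viral small RNAs are mostly 21–24 nucleotides long, regardless of the 50-nucleotide read length, so a repeat of roughly 15–20 bases can cause a misjoin, even one suggesting a circular RNA. The 150-nucleotide pairs, from fragments of roughly 200–300 bases, span such repeats about ten times over. A false junction would also break collinearity, and no such break appears. To mislead here, the same error would have to recur in nine libraries, across three RNA preparations and three assemblers, which is very unlikely.

Coverage is unlikely to run short. As a rough estimate, for a genome of about 8 kb, ten million reads with only 0.1% of viral origin would give about 25-fold coverage from small RNA, 60-fold from 50-nucleotide reads and 190-fold from 150-nucleotide reads. Sequencing errors of roughly 0.1–1% per base would seldom survive into a consensus at those depths. Coverage does fall at segment ends, so exact termini are best established by RACE.

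Cross-contamination could make the vines look alike, but index misassignment typically moves only around 0.1–2% of reads, too few to replace the consensus of a comparably infected sample. Leakage sufficient to assemble three segments should also have produced contigs in the healthy vine.

The supported conclusion is that all three infected vines carry essentially the same grapevine line pattern virus, with a three-segment RNA genome recovered consistently by all three methods, and that it is undetected in the healthy vine. The few substitutions indicate minor variation, as expected in vegetatively propagated material sharing an infection source. Viral dsRNA and small RNAs are consistent with replication and host silencing. These contigs give no evidence of divergent strains, rearranged segments or circular derivatives, although sequence data alone do not establish that the virus causes the symptoms.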